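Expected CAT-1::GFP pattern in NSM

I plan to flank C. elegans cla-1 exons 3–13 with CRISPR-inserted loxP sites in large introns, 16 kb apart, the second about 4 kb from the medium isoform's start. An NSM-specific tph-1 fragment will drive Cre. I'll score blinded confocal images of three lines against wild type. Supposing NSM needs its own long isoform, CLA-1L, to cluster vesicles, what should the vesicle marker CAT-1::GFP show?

A convincing but wrongly attributed defect could arise if the loxP insertions impaired cla-1 without Cre. All three lines would share that allele, so their agreement and the wild-type comparison would not reveal it. However, a 34-base-pair site in a large intron is usually tolerated when placed away from splice signals. Both insertions would need to be unusually disruptive, or one would need to hit an essential element, to mimic a knockout. This is unlikely, and Cre-negative floxed siblings provide an easy check.

A second possibility is that excision also disables the medium isoform, making the phenotype less specific to CLA-1L. The deletion stops about 4 kb from that isoform's start, which leaves room for a typical compact worm promoter. A distant enhancer could be lost, but nothing here suggests one, and loss of CLA-1L would already be sufficient under the stated assumption.

A false negative could instead follow from late or incomplete excision, leaving enough protein to cluster vesicles. Cre readily recombines sites 16 kb apart, and tph-1 expression begins as NSM differentiates and persists afterwards. Some neurons may escape, particularly with mosaic arrays, but this should lower penetrance without abolishing the phenotype.

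CAT-1::GFP should therefore become diffuse along the NSM neurites, with fewer or less distinct puncta and more fluorescence between them, resembling a cla-1 long-isoform mutant. Wild type should retain discrete bright clusters. The defect should appear in all three Cre lines, although perhaps not in every animal.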